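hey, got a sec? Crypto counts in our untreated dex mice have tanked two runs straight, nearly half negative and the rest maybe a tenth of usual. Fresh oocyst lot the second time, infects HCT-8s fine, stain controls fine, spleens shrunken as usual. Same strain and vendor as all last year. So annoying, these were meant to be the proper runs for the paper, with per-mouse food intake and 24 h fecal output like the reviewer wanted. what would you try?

I'd look at what you changed for the reviewer. If per-mouse intake and output meant single housing, that's my bet. Dex mice kept alone can shed far less than grouped mice, with many staying negative. Whether that's down to less redosing from cagemates, social stress or body temperature is unknown. Your checks make the oocysts, stain and dex unlikely culprits.

The 24 h collection could also be costing you oocysts, since dried, urine-soaked pellets can give poorer recovery. If you still have mice going, compare a fresh pellet with the 24 h sample from the same animal, per gram dry weight. If only the fresh one looks normal, collect more often into humidified tubes and soak before homogenizing. If both are low, the infection really is weaker, and ileal histology or qPCR will confirm it.

Before another full run, try two cages of four against eight mice housed the new way, with the same inoculum. Sample each mouse during about ten minutes in a clean beaker. If grouping restores counts, I'd use that for the paper and ask whether the reviewer will accept intake and 24 h output per cage. If those must be per mouse, pilot a third set kept together on bedding until shedding is established, then separated only for 24 h measurements, and check that counts hold. Acclimate them to the collection cages first so stress doesn't distort intake. Either way, use several home cages per arm and account for cage in the analysis.

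If they have to stay single throughout, plan numbers around your last two runs. You can pilot solid floors, carrying over some soiled bedding at changes, and a higher or repeated inoculum, but these may not restore shedding.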